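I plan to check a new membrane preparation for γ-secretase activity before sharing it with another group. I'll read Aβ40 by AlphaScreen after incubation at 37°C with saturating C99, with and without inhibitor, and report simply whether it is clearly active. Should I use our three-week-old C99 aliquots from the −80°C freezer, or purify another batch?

A reagent that has been sitting for weeks makes me pause, since molecules can regroup during storage and alter what an assay reports. Frozen C99 can give misleading bead signals, probably because aggregates span donor and acceptor. To spoil a conclusion, though, that distortion has to fall on measurements you depend on, such as the low-substrate points that determine Km.

You want only a yes or no at saturation, where frozen C99 remains highly active and an active preparation makes abundant product. Your aliquots may well have changed, but that won't reverse the answer. Thaw one, run the paired wells, and call the membranes active if the signal stands well above the inhibited control.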